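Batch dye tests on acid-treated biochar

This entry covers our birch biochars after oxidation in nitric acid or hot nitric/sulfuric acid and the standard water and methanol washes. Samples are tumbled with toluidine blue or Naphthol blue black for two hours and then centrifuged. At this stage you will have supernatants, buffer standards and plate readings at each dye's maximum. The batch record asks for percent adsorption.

Complete these steps for every material, dye and pH before entering a value.

1. Tumble biochar in buffer alone at the assay dose for two hours, and centrifuge. Washing does not guarantee that leaching has stopped, and brown color signals trouble.
2. Scan this leachate, the sample and a dye-only control. Check that the leachate-subtracted sample matches the control's peak position and shape within replicate variation. This is the deciding step, because leached fragments apparently bind dye and can lengthen its peak wavelength by around 35 nm. Subtraction cannot undo that, so adsorption would probably be overstated.
3. Add known dye concentrations to solid-free leachate. Any blank-corrected difference from buffer standards exposes interference without the solid. This is a logical but unvalidated extra check.
4. If shape and response are preserved, enter 100 × (1 − residual concentration/control concentration), since the calibration still applies.
5. If the band moves, enter "not quantifiable by this assay" with your observations. Do not substitute the new maximum, because free and bound dye may respond differently.
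6. Where possible, remake failed batches with peroxide/sulfuric acid, which seems less troublesome. Retest them, as evidence for that is limited.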